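Why might a protein look folded when dilute and unfolded when concentrated? In nuclear magnetic resonance, large particles tumble slowly and give broad, faint signals. If folded molecules aggregate, their cores vanish from the spectrum while loose segments remain visible. How a molecule performs alone need not predict how it performs in company.

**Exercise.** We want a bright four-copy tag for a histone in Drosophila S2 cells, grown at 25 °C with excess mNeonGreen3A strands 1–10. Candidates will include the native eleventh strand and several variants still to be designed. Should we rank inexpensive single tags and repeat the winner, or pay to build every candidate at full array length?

**Solution.** The cheaper route tests a hydrophobic unit in isolation for use in a crowd. Any tendency to seize its neighbours will go unseen. A single tag resembles the dilute protein, and an array resembles the concentrated sample, although the loss here would be in assembly. The native strand could win the first round and make a poor array, while better repeats are discarded. Because the copies are covalently linked, dilution would offer no rescue.

Build the arrays. In HeLa cells, one native strand nearly matches intact protein, yet four give only about 1.3 times as much signal, probably because they self-associate. Insect cells may behave similarly, so include the native array to find out. For the variants, delete each repeat's closing aspartate and two methionines, add one or two aspartates, and test both phenylalanine and tyrosine at position 12. Select the brightest histone-fused array after normalising to a reference from the same transcript.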